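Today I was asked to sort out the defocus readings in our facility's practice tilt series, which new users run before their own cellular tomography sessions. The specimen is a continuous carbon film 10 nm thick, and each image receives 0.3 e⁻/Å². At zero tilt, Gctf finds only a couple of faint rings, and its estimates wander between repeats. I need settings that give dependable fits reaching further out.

If this were a cell lamella already receiving 1–9 e⁻/Å², I would expect added dose to improve mainly the score, and I would try thinner milling to extend the fit. But a 10 nm film has negligible defocus spread through its depth, so thickness cannot be hiding these rings. The images are most likely just short of electrons.

I will raise the exposure to about 3 e⁻/Å² at the same defocus, take several untilted images and refit them. If more rings are matched and the estimates agree, I will save that setting.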